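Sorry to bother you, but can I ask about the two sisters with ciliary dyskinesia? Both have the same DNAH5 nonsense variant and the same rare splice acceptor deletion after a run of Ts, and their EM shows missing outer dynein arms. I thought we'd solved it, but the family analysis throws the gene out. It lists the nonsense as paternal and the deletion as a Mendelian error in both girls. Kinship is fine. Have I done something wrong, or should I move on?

Don't move on, as you have probably solved it. Most likely their mother carries the deletion and her genotype was miscalled, which happens readily beside a run of Ts. The software then sees an allele from neither parent and discards the pair. DNAH5 fits the EM very well, and nothing here suggests you did anything wrong.

Open all four BAMs in IGV at the deletion. Poor maternal coverage, or deletion reads despite a reference call, would support a missed genotype. Check her unfiltered VCF nearby too, because the same deletion can be written at different positions. Joint calling and normalizing with bcftools norm may restore the pair.

If she is convincingly negative, compare unrelated samples from the same run. Similar deletion reads in those suggest a slippage artefact, whereas clean calls in about half of each girl's reads suggest a real variant and parental germline mosaicism. In that case you would need to show that it lies on the maternal copy.

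Confirm it in all four by Sanger sequencing in both directions, since traces deteriorate after the Ts. If the mother carries it, reinstate the pair manually for classification. If it proves false, stay with DNAH5 and look for a maternal exon deletion or deep intronic variant.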